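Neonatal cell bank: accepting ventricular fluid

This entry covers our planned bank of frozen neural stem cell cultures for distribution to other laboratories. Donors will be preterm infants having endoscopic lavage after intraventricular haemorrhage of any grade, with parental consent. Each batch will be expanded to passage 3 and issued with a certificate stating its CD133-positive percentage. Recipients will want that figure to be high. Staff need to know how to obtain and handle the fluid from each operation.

1. Before surgery, request the first cerebrospinal fluid in a labelled 50 mL syringe, drawn ahead of all irrigation. In grade IV haemorrhage, it gives about two thirds CD133-positive cells at passage 3, while the more abundant lavage gives about a quarter.

2. Make the same request for milder grades. The benefit there is unproven, but the effort is trivial.

3. Keep lavage out of this sample, because topping it up would probably reduce purity.

4. Grow the donor's main bank stock from that syringe alone, so that recipients get the richer culture.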